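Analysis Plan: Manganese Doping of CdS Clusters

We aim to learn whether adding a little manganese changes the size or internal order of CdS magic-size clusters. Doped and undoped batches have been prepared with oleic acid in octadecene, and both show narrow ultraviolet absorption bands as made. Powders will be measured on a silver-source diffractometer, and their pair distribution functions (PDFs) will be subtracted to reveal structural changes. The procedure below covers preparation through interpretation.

The natural first move is to precipitate and dry the batches already in hand. However, oleate-capped CdS clusters can partly turn into conventional quantum dots during cleanup, and unequal conversion would masquerade as a doping effect. Both materials will instead be synthesized with phenylacetate. Its advantage rests on qualitative evidence, is not seen uniformly between labs and may not extend to doped clusters, so verify it for each composition.

First, substitute phenylacetic acid for oleic acid when preparing the precursors. Begin from the oleate conditions of four parts cadmium to one part elemental sulfur, with sulfur at 30 mmol/kg in octadecene, heated under nitrogen at 180 °C for 20 minutes. Adapt these to the new precursor's solubility and reactivity, and stop before dots appear.

Second, age both batches identically until absorption no longer rises. For undoped oleate clusters, roughly 20 hours at 4 °C yields the 311 nm isomer, whereas 60 °C yields the 322 nm one.

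Third, develop the purification on small samples. Test isopropanol, at three volumes per volume of toluene, against an aprotic antisolvent, because alcohol can promote the 311 nm isomer. Compare the crude spectrum with those after each wash and after drying. Reject any procedure that moves the band, broadens it from its initial width (about 10 nm when undoped) or adds longer-wavelength absorption. Stop washing once free ligand is gone.

Fourth, vacuum-dry quickly and scan without delay, controlling temperature throughout. Undoped powder can convert toward 311 nm at 15 °C and toward 322 nm at 50 °C, so differing thermal histories could also imitate doping. Establish how long each material stays unchanged at the storage and instrument temperatures.

Finally, recheck absorption after scanning. Expect the undoped PDF to peak near 2.46 and 4.15 Å and lose sharp features by 10–20 Å. Anything more extended suggests dots. Before assigning differences at 5–17 Å to manganese, exclude an isomer change, particularly if the feature near 8 Å splits.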